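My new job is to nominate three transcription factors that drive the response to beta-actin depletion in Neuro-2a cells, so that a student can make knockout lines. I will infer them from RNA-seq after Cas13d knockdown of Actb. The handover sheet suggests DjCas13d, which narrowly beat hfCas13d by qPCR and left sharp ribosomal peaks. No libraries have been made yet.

Actb is very abundant, so I'll use hfCas13d despite that narrow loss. Abundant targets activate more bystander cutting, and DjCas13d can shift hundreds of genes while ribosomal peaks stay sharp. I would be nominating regulators of an artifact. I expect hfCas13d to give similar depletion with far fewer changes.

Results vary among labs, so I'll check each enzyme with an untargeted fluorescent reporter at 24 to 48 hours. A targeting to non-targeting signal ratio reproducibly below one warns of collateral cleavage. I'll confirm key changes without Cas13 before anyone starts knockouts.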